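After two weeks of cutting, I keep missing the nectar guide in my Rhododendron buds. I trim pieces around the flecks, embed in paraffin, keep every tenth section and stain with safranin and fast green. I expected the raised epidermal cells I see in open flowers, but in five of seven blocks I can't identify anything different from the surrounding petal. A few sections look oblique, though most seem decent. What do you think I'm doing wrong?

My best bet is that you are cutting through the guide but can't recognise it, so look for its colour in unstained sections with the wax still on. Petal pigment can survive embedding, as in snapdragon, only to wash out during dewaxing and staining, and safranin and fast green mask what remains. Rhododendron may differ, so try spare ribbon or a newly cut section under brightfield. If flecks show, photograph them with nearby veins before dewaxing, then find the same cells after staining.

The raised cells may not have formed yet either, since petal epidermal cells often take their final shape late in expansion. Check whether your two successful blocks came from the oldest buds.

Sampling is the next suspect. At 10 µm, every tenth section gives one view per 100 µm, which could miss a tiny fleck or catch only its edge. Oblique cutting can disguise raised cells too, but is less likely if most sections look decent.

After checking the wax sections, I'd work in this order:

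1. Hand-section fresh flecks from a bud of your usual size and from an open flower, mount in water and look immediately. Flat cells at the bud's fleck point to developmental stage. If they are already raised, suspect sampling, orientation or collapse during processing.
2. Repeat over three or four bud lengths to find when the shape appears, noting fleck width and which cell layer holds the colour.
3. For new blocks, trim pieces to about 3 by 5 mm, cut off one corner for orientation and photograph them beside a scale. Flank a fleck with two dots of tissue marking dye and let them dry before fixing. Omit eosin during dehydration, since it could mask pigment.
4. Embed the petal on edge so that the blade passes through both dots in the same section. Process a fleck from an open flower alongside. If its raised cells collapse, use gentler dehydration steps.
5. Keep the whole ribbon through the marked region. Find the dye in unstained sections, photograph any pigment, then stain every section there.

Keep any ribbons or uncut tissue from the five blocks, since colour may locate the guide even where the cells are flat. Should the young guide differ only in colour, and that colour be absent or smeared in wax, switch to fresh vibratome sections of about 80 to 100 µm in agarose, which show pigment and cell shape together.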